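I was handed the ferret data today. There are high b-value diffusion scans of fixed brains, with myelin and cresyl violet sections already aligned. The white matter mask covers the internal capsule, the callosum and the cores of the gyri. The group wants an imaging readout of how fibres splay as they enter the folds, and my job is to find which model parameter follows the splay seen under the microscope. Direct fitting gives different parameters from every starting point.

My first thought is to regress the signal on splay. But what else changes as I move into a gyrus? Myelin probably thins out, and my slope would absorb that too. Fewer axons and more splay both reduce anisotropy, while only the former moves the direction-averaged signal. A tiny borrowed change in that average could convince me that splay means extra-axonal space taking over from axons. So the thing I must get right is putting every stain metric in one regression.

I'll start by extracting area fraction and structure tensor dispersion from each stain and looking at how they correlate. For Y, I need the l=0 mean and l=2 anisotropy invariants per shell. Then I'll fit Y = Xβ using all four centred metrics, plus an intercept for the baseline. Multiplying each slope by its metric's 0.1th to 99.9th percentile range gives me Δy, and bootstrapping voxels gives its covariance C.

For comparison patterns, I'll draw about 20,000 parameter sets plausible for fixed ferret tissue and nudge each parameter. Whenever one fraction rises, another must fall equally. From these I can learn how the derivative's mean μ and covariance Σ depend on baseline. I'll score each candidate through Δy ~ N(aμ, a²Σ + C), integrate over the size a with either sign, and scale the scores to sum to one.

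Something has to win, so I also need plots of measured against predicted changes and their chi-squared distances. True splay should leave all the shell means still. If nothing fits, I'll write "unexplained". Rerunning each metric alone will show whether shared variance changes the winner.

I mustn't use cresyl violet dispersion as a shortcut for myelin dispersion. I also can't test combined changes or adjust for unmyelinated axons. The approach has had little testing, so those plots will decide how far I trust it in ferrets.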